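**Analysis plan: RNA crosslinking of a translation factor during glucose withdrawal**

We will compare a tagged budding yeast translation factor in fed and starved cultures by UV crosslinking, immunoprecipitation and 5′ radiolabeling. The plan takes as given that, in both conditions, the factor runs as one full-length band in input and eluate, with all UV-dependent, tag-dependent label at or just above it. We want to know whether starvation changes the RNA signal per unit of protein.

The standard analysis measures label at the main protein band. Its weakness is that it overlooks label on a minor tagged form elsewhere in the lane, whether that form is cellular or produced after lysis. Our factor has one form, which accounts for all the specific signal in both conditions, so we will use the standard analysis.

1. Each independent culture will be split into fed and starved portions. Both conditions will have untagged and no-UV controls, and cell density and UV dose will be matched.

2. Paired samples will be processed together, with equal total protein, identical RNase treatment and one kinase mix. They will run on the same gel, so that transfer and isotope decay do not distort the comparison.

3. We will collect an unsaturated phosphorimage and probe the same membrane for the tag, keeping detection within its linear range.

4. A box of fixed size will cover the band and the signal immediately above it. We will subtract the counts in the corresponding box of the untagged lane. The no-UV lane will confirm crosslink dependence in each run.

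5. Corrected counts will be divided by the background-corrected tag signal from the same lane. For each culture, we will divide the starved value by the fed value and take the base-2 logarithm.

6. We will plot every paired result, with the mean and its 95% confidence interval. Runs with failed transfer or contaminated controls will be repeated.

No lysate time course or species identification is scheduled, because there is no additional band to explain. The outcome will be described as crosslinked RNA signal per unit of protein, since counts also reflect crosslinking and labeling efficiency.

If the interval excludes zero, we will report that starvation changes the signal, giving the direction and size. Otherwise, we will report that no change was resolved.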